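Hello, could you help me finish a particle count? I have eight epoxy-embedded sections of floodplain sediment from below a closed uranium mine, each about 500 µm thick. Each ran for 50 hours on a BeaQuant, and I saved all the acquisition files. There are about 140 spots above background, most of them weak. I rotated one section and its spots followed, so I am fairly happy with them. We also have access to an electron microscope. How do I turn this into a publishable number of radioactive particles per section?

Your total may be too high. At 500 µm, surface air pockets can produce weak spots without any radioactivity, probably through charge buildup and discharge. They rotate with the section, and neither energy spectra nor brightness thresholds reliably remove them. Their behavior over time gives them away, so the first two steps matter most.

1. Export the timestamps for every spot, including the bright ones. Make 25 two-hour bins and plot the fraction of the spot's counts in each. Keep the start of the run.

2. Sort the profiles. Uranium-bearing particles are flat within counting noise. Air pockets tend to rise for roughly 4–10 hours and then plateau. Dust and electronic artifacts tend to begin high and fade. Either kind of artifact can be erratic. A short-lived nuclide would also fade, but exponentially according to its half-life.

3. Test flatness with χ² = Σ(n − m)²/m, where n is each bin's raw count and m is their mean. Merge bins until m exceeds five, and use one fewer degree of freedom than you have bins. With 25 bins, a value above 36.4 rejects a constant rate at the 5% level. A flat profile with few counts remains inconclusive.

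4. Overlay the autoradiographs on electron microscope images and look for bubbles and pits. A rising signal over a void is very probably an artifact. If doubt remains, polish below 100 µm, blow off dust and reacquire, accepting that polishing also removes real grains.

5. Map the elements at steady spots to confirm their composition. A missing match does not disqualify a spot, since autoradiography can be much more sensitive than micro X-ray fluorescence.

6. Publish steady sources, probable artifacts and unresolved spots separately, with section thickness. Explain that the count is incomplete, because uranium alphas escape only from roughly the top 20 µm.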